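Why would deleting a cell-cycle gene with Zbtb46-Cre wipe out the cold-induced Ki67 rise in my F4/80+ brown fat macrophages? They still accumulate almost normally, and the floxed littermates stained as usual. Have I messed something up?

You probably haven't messed anything up. My best bet is that the Ki67 rise came from dendritic cells inside your F4/80 gate. Monocyte-derived dendritic cells express F4/80, as can some cDC2s, and they expand in cold brown fat, where the accumulating macrophages seem to divide little. Zbtb46-Cre targets conventional dendritic cells and their precursors, and can also act in monocyte-derived ones. Blocking their division would remove the signal while macrophages kept accumulating, most likely from monocytes. Normal staining in the littermates argues against a technical failure.

I'd work through the possibilities in this order.

1. Check whether the cycling cells are dendritic cells. In cold-exposed floxed controls, add CD64, MerTK, CD11c, MHCII, CD11b, CD209a, CD26 and Ly6C, and exclude Siglec-F+ eosinophils and Ly6C-high MHCII− monocytes. If Ki67 sits in CD11c+ MHCII+ cells outside the CD64+ MerTK+ gate, and that population shrinks or stops cycling in the knockouts, you have your explanation. CD11b and CD209a pick out the monocyte-derived subset, while high CD26 suggests conventional cells. Define macrophages as CD64+ MerTK+ from then on. If your existing files include CD11c and MHCII, backgate the Ki67+ events today for a first look, bearing in mind that resident macrophages also express MHCII.

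2. If true macrophages are cycling in controls, see whether Cre has deleted the gene in them. Sort macrophages, monocytes and dendritic cells and run qPCR for the floxed exon. Test tail or ear DNA for the deleted allele too, as a strong signal would raise the possibility of germline recombination. Deletion in macrophages would mean their division contributes little to accumulation.

3. If macrophages retain the gene but stop cycling, consider an indirect effect. Zbtb46 is also expressed in endothelium, and cold drives vessel growth in brown fat. Chimeras with knockout marrow in wild-type hosts would separate a vascular effect from a haematopoietic one.

For the next cohort, include both genotypes at warm and cold temperatures, plus Cre-only mice if available, and give EdU at 50 mg/kg intraperitoneally two hours before harvest, around days three to four of cold. Report cells per depot for each subset, since losing a small, highly proliferative population can shift the percentage sharply while barely changing the total. Should macrophages prove quiet, Ccr2 knockouts or monocyte fate mapping would test whether recruitment explains their increase. Keep the split gate for these, because monocytes produce both cell types.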